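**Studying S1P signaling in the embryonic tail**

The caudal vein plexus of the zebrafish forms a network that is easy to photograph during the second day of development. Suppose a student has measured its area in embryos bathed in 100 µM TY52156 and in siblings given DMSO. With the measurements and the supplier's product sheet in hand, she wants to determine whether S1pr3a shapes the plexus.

Her treatment more probably tests S1pr1. Product sheets describe mammalian selectivity, and in zebrafish this dose of TY52156 appears to spare S1pr3a. Substitutes also mislead: at 50 µM, VPC23019 apparently blocks four subtypes, while JTE013 gives no rescue of excess S1pr2.

Because these profiles are provisional, she should establish her own. She should overexpress s1pr1, s1pr2, s1pr3a and s1pr5a individually by injecting mRNA into one-cell embryos, apply antagonist or DMSO between 5.5 and 24 hours post fertilization, and compare defect frequencies. A suitable antagonist rescues only the intended subtype. Any plexus finding then needs genetic confirmation.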